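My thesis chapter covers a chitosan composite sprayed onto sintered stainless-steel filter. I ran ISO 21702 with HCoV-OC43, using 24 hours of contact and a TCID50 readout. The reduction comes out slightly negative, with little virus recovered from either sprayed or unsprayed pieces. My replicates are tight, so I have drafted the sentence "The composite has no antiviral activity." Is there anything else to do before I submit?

That sentence mistakes failing to outperform steel for being inactive. Unsprayed filter can itself remove four or five log of recoverable OC43 over 24 wet hours. This isn't established for every filter, so test yours.

Rerun with a time-zero recovery and three plastic dishes handled exactly like your specimens. Loss on plastic represents natural decay, and extra loss on steel represents substrate activity. If steel is active, titrate again after drying 75 µL on each surface for about three hours. Base your conclusion about the composite on that comparison, provided unsprayed steel now resembles plastic.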